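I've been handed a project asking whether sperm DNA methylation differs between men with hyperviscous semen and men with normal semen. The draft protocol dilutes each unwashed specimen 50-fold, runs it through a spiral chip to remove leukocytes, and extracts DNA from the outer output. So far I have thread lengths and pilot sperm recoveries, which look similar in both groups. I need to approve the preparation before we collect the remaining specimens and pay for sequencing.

Leukocyte DNA is methylated very differently from sperm DNA, so unequal cleanup could manufacture our group difference. Matching recoveries don't reassure me. Runny specimens should separate immediately, whereas viscous ones can send most leukocyte-sized particles into the product without disturbing the sperm. Gel persisting through dilution is the proposed reason.

I'll rewrite the protocol around four passes for both groups, keeping the washed-cell flow rate, returning the outer output and discarding the inner. For threads above 2 cm, I expect to spend a pass or two conditioning the fluid before purification takes hold. Starting at 50 mL leaves roughly 3 mL, which has to be more than the rig's dead volume.

On spare aliquots, I'll track sperm and fluorescent 10-µm beads pass by pass, photograph the beads' return inward, and multiply the individual retained fractions for total carryover. Specimens that never refocus get extra dilution or a prewash.

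Support for this is narrow and bead-based, so I'll require leukocyte staining before extraction. Any single-pass DNA stays out of the comparison.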